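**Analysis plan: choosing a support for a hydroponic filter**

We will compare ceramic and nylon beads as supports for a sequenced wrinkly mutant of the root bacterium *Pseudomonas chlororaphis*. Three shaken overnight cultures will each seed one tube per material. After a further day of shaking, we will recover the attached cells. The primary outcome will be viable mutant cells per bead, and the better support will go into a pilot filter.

A total count could credit the mutant with other cells. In shaken bead assays, a sequenced wrinkly *Pseudomonas fluorescens wspF* clone can give about one-third smooth colonies. That figure comes from bench observation of one clone of unmeasured starting purity, so we will treat our species' purity as unknown until plated.

We will plate dilutions of every inoculum and bead harvest, scoring smooth and wrinkly colonies. Wrinkly and total colony-forming units will be reported separately for both stages, and the supports will be ranked by wrinkly units per bead.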